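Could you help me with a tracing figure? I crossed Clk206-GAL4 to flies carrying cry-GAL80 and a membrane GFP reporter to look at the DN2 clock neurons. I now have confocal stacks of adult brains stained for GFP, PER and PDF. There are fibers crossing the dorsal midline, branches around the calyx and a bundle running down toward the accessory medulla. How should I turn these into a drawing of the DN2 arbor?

First establish which cells are green. GAL80 can fail in whole groups that express its promoter's gene, and in your genotype you should expect labeled s-LNvs and DN1as despite their CRY. Keep every Clk206 cell type as a candidate until your counterstains show it lacks GFP.

Inventory each brain's somata using position and PER. Account first for the PDF-positive s-LNv tract, then for the DN1a branches in the posterior lateral horn, around the calyx and descending beside that tract. Provisionally give DN2s the remainder, leave inseparable overlaps unassigned, and confirm the endpoints with independent, narrower drivers.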